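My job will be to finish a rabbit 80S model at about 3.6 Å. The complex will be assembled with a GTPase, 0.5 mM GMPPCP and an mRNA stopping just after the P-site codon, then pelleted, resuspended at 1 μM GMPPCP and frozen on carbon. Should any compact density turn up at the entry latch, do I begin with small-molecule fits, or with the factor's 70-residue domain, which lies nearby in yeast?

What strikes me is that the construct removes a natural occupant from its site, and the recipe then supplies plenty of something chemically similar. Surfaces that grip a polymer can often grip a lone building block too. A later dilution is weak reassurance when neither carryover nor release rate is known.

Our latch will have no message in it, and GMPPCP has both a base and phosphates to offer. If just 4% of the final volume came from the assembly mix, my nominal 1 μM would really be 21 μM. I can't dismiss that with a guessed Kd. By starting from yeast, I could squeeze a fragment of protein into a nucleotide's density and end up claiming that the factor senses an empty channel.

So I'll begin with small molecules, and with GMPPCP before the rest, even if the GTPase already has its own copy. It may stay at the latch through pelleting and dilution, though the support for this is thin. First I'll measure the feature against a well-resolved nucleotide. A triphosphate is about 0.5 kDa, whereas the domain would be about 8 kDa and should show secondary structure. Only if the density is domain-sized or joins a chain will protein or RNA go first. Otherwise I'll look for a flat, stacked base with phosphates beside basic residues, and compare other additives by half-map validation. A good fit gets reported as consistent with GMPPCP, probably acquired during assembly at 0.5 mM. An ambiguous one stays unmodeled.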